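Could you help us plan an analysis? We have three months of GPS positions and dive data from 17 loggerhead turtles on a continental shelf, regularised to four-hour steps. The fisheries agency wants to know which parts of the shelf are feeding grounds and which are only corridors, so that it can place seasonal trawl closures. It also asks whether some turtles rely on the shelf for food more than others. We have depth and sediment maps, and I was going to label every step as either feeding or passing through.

A foraging animal may work a patch closely and also wander around it at moderate speed. With two labels, much of that wandering can become passage. Your closures would then omit searched ground, and wide-ranging turtles would seem less dependent on the shelf. I would test for this first.

1. Give surface periods and unreliable positions their own fixed states, with cutoffs suited to turtles.
2. Pool all animals and fit hidden Markov models with two movement states and with three: focused search, broad search and transit. Use gamma steps, zero-mean wrapped Cauchy turns and around 25 initialisations.
3. Map the results side by side. Accept the third state if it coherently removes meandering from transit, treating BIC as advisory. Check whether it links transit to focused search in the transition matrix.
4. Recalculate each turtle's budget and see whether individual differences last.
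5. With three states, regress search versus transit, then focused versus broad search, on depth and sediment, using logistic models with turtle random intercepts. Multiply the two probabilities to map focused search.

Tell the agency that these are putative feeding grounds, since broad search may include slow travel.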